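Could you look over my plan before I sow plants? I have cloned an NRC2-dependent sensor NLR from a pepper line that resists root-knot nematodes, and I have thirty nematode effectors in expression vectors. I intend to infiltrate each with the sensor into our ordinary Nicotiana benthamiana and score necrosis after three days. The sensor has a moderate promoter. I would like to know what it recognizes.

Sow nrc2/3/4 knockouts too. Even with that promoter, your sensor might switch on N. benthamiana's NRC helpers unaided, making all thirty effectors look positive.

First infiltrate it alone into both genotypes. If only wild-type tissue dies, screen in the knockout, putting sensor, effector and a pepper NRC in every test spot. Try pepper NRC2 first, accepting it only if it causes no death alone or with your sensor, and works with a known compatible sensor and effector. Keep those controls throughout. If your sensor proves quiet and functional in wild type, your original plan stands.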